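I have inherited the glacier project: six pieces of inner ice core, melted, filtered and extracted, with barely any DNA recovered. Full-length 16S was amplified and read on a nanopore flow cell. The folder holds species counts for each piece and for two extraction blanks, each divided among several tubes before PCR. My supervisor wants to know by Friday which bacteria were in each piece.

The tempting move is to delete whatever the blanks contain. But scarce reagent contaminants, at about one copy per PCR or fewer, land in tubes randomly, whichever sequencer follows. Missing the blanks proves nothing.

I'll check whether my split blanks share a dominant contaminant. If so, its abundance within each ice sample sets that sample's bar. I'll accept species above the bar, drop those under about a fifth of it, and call the rest likely only if no blank has them. Without a consistent bar, I'll need replicate PCRs, keeping only recurring species that the controls cannot explain.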